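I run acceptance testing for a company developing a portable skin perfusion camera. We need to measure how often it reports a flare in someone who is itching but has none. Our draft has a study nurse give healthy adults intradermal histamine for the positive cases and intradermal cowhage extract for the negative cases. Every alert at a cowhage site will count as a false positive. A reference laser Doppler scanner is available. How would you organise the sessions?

The detail that matters is that your cowhage goes through a needle. Spicules cause barely any flare, but injected extract can dilate well over 10 cm² of skin, so you would penalise the camera for correct alerts. The likely reason, still unproven, is that injection reaches deep mechano-insensitive C-fibres that spicules miss.

Build the negative cases with 8.9 mg/mL β-alanine and 0.04 mg/mL BAM8-22, each dissolved separately in sterile synthetic interstitial fluid at pH 7.4. Check those concentrations, because spicule-loading recipes are 10 and 100 times stronger, respectively. The small local erythema that BAM8-22 sometimes leaves does not disqualify it.

Have the nurse give 50 µL per volar forearm site, at least 10 minutes apart, including vehicle. Take reference scans before injection and 1.5 and 3.5 minutes afterwards. The response area is the larger count of pixels above baseline noise, multiplied by pixel area.

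Use a pilot to tune a provisional 1 cm² boundary against vehicle and histamine. Accept a negative case only when the reference shows no spreading flare and itch reaches at least 1 out of 10.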